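Electrodeposition is meant to wrap living bacteria in gel. An electrode oxidizes a mediator, which then links polymer chains. When mediator is scarce, little gel appears, probably because the cells intercept it. The polymer is fine: poor output can simply mean that something else got the supply.

**Apply it**

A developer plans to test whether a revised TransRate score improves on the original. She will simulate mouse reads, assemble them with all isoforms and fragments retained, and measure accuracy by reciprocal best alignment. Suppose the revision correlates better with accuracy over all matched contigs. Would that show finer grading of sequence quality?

**Match the parts**

Overlapping contigs also depend on one supply.

| Gel | Assembly |
|---|---|
| Oxidized mediator | Reads fitting several contigs |
| Cells | Longer contig that wins them |
| Unlinked polymer | Accurate contig contained within it |
| Little gel | Bottom score |

**Predict**

The revision might merely rank these starved contigs differently, and be wrongly credited with better grading throughout.

**What to do**

Bottom-scored redundant contigs can decide the comparison, so report it with and without them. Plot each score against accuracy and flag each version's bottom band. Correlate on all matched contigs, then again after excluding those flagged by either version. Give both results with their counts. Claim a general improvement only if it holds both times.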